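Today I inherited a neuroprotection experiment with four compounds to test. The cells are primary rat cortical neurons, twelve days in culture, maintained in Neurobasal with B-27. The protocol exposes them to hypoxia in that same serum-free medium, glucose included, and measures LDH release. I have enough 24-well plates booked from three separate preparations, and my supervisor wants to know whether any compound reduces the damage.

The usual approach is to run the exposure without serum, and its flaw appears when the cells are dividing neuroblastoma cells raised in serum. Withdrawal can remove most of their hypoxic injury, apparently because they make less protein and so need less ATP. For those cells I would keep 10% serum and pilot with and without it. That check matters because the effect rests on one line, findings are mixed across labs, and some non-neuronal tumour lines respond in the opposite direction.

My cells, though, are primary neurons. They do not divide, and this supplemented medium is what they already live in. I am withdrawing nothing, and such neurons can be injured in it. I will follow the protocol as written.

1. I will equilibrate their normal medium under 95% N₂/5% CO₂ overnight so that it carries little oxygen.
2. I will run a short time course against normoxic sister plates and select a duration that causes obvious but submaximal damage.
3. Just before exposure, I will change to the equilibrated medium containing compound or vehicle. Control plates will get an equally gentle change with aerated medium, since handling alone can hurt neurons.
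4. Each condition will have cell-free blanks and Triton-lysed maximum wells. I will also add each compound to lysate to see whether it interferes with the assay.
5. I will convert readings to percent release using 100 × (sample − blank)/(maximum − blank).
6. I will compare each compound with vehicle within each preparation, treating preparations as the independent replicates, and confirm any rescue under the microscope.

If injury is weak, I will look at oxygen leaks and exposure time. There is no reason to add serum to these cultures.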